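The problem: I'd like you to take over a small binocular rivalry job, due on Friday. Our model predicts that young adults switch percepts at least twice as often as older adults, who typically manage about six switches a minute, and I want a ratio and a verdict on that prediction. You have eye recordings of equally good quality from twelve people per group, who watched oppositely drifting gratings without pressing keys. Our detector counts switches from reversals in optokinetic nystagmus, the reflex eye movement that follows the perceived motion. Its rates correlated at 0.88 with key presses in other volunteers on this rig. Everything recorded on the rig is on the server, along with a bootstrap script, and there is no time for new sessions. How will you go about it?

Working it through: The quick route is to count switches, divide the group means and bootstrap over participants. Suppose that gives a ratio of 1.6. The model might be wrong, but the same number could come from a true doubling measured imperfectly.

Unequal recording quality is excluded by the stated facts. Differences in willingness to press keys cannot matter, since nobody pressed any. Missing a fixed fraction of switches would cancel in the ratio. False switches, however, would not cancel. Blinks, saccades or brief lapses in tracking could add a background count in both groups. True rates of twelve and six, with four spurious events a minute, become sixteen and ten, which gives exactly 1.6.

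The correlation of 0.88 offers no protection, because adding a constant leaves a correlation unchanged. Equal quality only suggests that both groups share a similar background, and the bootstrap would put an interval around the biased value. Such a background is a risk rather than an established fault, but at six switches a minute even a small one matters for a twofold threshold.

The two groups' recordings cannot readily separate these explanations. The earlier volunteers' sessions can, and since everything from the rig is on the server, their eye traces and key presses should be available. Regressing detector rate on key press rate estimates both the background and the sensitivity. Key presses can miss brief percepts, and the calibration may transfer imperfectly across ages, so the corrected ratio will remain an estimate of reportable switching. It is still very likely to be a fairer test than raw counts.

The plan is to fit that calibration first, subtract its intercept from both group means, and take the ratio, in which the slope cancels. The bootstrap will resample the calibration volunteers as well as both age groups. Friday's report will give the corrected ratio and call the prediction supported if its interval lies above two, contradicted if it lies below, and unresolved if it spans two.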